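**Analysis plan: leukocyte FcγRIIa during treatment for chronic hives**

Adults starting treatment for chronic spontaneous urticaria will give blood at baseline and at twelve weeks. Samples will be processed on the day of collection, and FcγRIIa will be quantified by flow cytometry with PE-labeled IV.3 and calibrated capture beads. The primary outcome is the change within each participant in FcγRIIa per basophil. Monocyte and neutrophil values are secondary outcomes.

A direct conversion of IV.3 fluorescence would credit some FcγRIIb to FcγRIIa, because the antibody binds both at saturation. Basophils carry about tenfold more IIb than IIa, so labeling only a tenth of their IIb would roughly double the primary measure. A treatment effect on IIb could also be assigned to the wrong receptor. Monocytes and neutrophils, on which IIa dominates, should be affected little. Dilution would undercount IIa, and neither generic Fc block nor background correction removes the bias.

**Staining.** Only tubes pre-blocked with anti-FcγRIIb clone 2B6 will contribute FcγRIIa outcomes, at both visits. Fresh, washed cells will remain on ice in azide-containing buffer to stabilize surface receptors. They will receive Human TruStain FcX, followed by unlabeled, aglycosylated 2B6 N297Q at 10 µg/mL for approximately 15 minutes. Saturating IV.3-PE and gating antibodies will be added with no intervening wash. After approximately 20 minutes, cells will be washed cold. Any tube measuring FcγRIIb itself will omit this pre-block.

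**Calibration.** Saturation will be established independently for cells and anti-mouse beads. Each run will include beads stained at the IV.3 concentration used for cells. We will fit log(capacity) = a + b × log(fluorescence), convert the stained and fluorescence-minus-one readings separately, and subtract the latter from the former.

**Verification.** The cross-reaction has not been found consistently across laboratories, so the analyst will examine paired tubes with and without 2B6. B-cell staining must fall to near background, with monocyte staining essentially unchanged. Residual B-cell staining will prompt upward titration of 2B6. The paired basophil difference will estimate the bias avoided. Staining with and without the Fc block will also be compared to exclude interference with detection.

**Reporting.** Changes from baseline will be expressed in antibody-binding sites per cell, since receptor numbers may be up to twice as high when IV.3 binds with both arms.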